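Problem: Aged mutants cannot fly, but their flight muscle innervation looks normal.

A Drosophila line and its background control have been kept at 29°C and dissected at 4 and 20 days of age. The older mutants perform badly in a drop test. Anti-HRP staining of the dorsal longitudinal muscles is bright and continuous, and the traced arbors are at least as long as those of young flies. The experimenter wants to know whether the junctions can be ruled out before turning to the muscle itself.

Likely cause: The stain reports membrane, which can persist or extend while synapses deteriorate. A full-length arbor therefore does not clear the junction.

Remedy: Repeat both ages with antibodies to Synapsin and dPak alongside HRP, leaving primaries on for 48 hours at 4°C. Keep the fiber, region and imaging depth constant. Identify every bouton from HRP only, because a search based on Synapsin skips the affected ones. Apply thresholds taken from young controls and score each marker as 100 × positive boutons / all boutons. Use a genotype-by-age interaction to ask whether these percentages fall further in the mutant than in its own background.

Interpretation: A steeper fall points to poor synaptic maintenance, whatever the length does. Compare it with flight at both ages, but do not treat it as proof of failed transmission. If bouton density drops, inspect raw counts, since added length can explain the drop.

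Caution: Some backgrounds and knockdowns do shorten arbors, and the supporting evidence is modest. Establish your line's behavior in a small batch first.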